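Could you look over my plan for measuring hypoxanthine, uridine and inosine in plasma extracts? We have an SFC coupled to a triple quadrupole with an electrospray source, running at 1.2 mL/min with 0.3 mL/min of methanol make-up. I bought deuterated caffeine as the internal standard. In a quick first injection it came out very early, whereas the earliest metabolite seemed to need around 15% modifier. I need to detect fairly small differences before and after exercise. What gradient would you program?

The usual choice is to start near 2% modifier to hold the caffeine on the column and rely on the make-up to keep the spray steady. The flaw is that the spray can still pulse while the mobile phase is mostly CO2. Your standard could give erratic areas at a perfectly repeatable retention time, while the later metabolites behave well.

That matters when you are looking for small differences. If the errors are independent, RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²), where RSD is the relative standard deviation. Your ratios can then be no more precise than the caffeine area. Let the first metabolite decide the start instead.

1. Scout up to 50% modifier. A hybrid-silica diol column at 40 °C, with 20 mM ammonium formate in methanol, is a sensible first choice, although it may miss some organic acids and amino acids if you extend the panel.
2. Read off the modifier level at which the earliest metabolite elutes, correcting for the time the gradient takes to arrive from the pump.
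3. Program the start a few points under that level. If 15% holds up, use about 11%. This is the decision that matters most.
4. Make about six injections of spiked plasma extract from 11% and another six from 2%. Compare RSDs for the raw caffeine area, the metabolite areas and the ratios. Suspect pulsing if the scatter affects only early peaks, especially if a UV detector shows steady areas for them.
5. Make sure the early metabolites remain separated and the caffeine clears the solvent front. If it does not clear the front, or the ratios scatter more than the metabolite areas, switch to a standard that elutes among them, such as isotope-labelled inosine.

Treat 11% as provisional, because the benefit has only preliminary support and may differ with your column and interface. Do not raise the start if your metabolites turn out to separate only at low modifier levels.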